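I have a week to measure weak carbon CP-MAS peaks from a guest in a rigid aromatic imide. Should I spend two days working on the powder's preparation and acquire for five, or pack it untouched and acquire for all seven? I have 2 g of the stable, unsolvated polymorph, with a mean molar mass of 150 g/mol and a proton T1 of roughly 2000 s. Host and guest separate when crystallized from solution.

The deciding feature is the long dead time attached to every reading. At a fixed total time, sensitivity varies inversely with the square root of the recovery time, so a large cut in recovery easily outweighs a modest loss of hours. Untouched, your imide allows about 230 scans in the week, and the two extra days improve signal-to-noise by only 18%. You could use the whole booking and still have no measurable guest peaks.

Take the two days, and use them to try solvent-free paramagnetic doping. Milling with dry copper(II) chloride can bring an aromatic amide solid solution from a T1 above 1000 s to about 1 s, with its polymorph preserved. Spin diffusion is probably responsible, and that should operate in an imide too. I can't promise the same drop or that your crystals will survive, but even reaching 20 s would offer about eight times the sensitivity of the untouched week.

Record a powder pattern, then ball-mill 200 mg with 2.9 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes, adding no liquid. Look for displaced reflections, extra phases or a halo, and ease off with fresh powder if you find them. Measure T1 by saturation recovery, including some long delays. If it's still slow, try more milling or copper and recheck the structure and linewidths. Once those pass, acquire at 1.3 times the measured T1.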